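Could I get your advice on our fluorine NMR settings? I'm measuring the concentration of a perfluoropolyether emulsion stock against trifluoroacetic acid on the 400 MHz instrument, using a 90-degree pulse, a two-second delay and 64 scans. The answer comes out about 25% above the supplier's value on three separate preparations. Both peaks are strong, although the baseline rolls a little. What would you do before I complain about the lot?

Lengthen the delay first. Trifluoroacetic acid (TFA) has a T1 of a few seconds, much longer than perfluoropolyether, so rapid 90-degree pulses partly saturate your reference and inflate the result. That could easily explain a reproducible 25%.

Rerun one existing tube with a 30-second delay and 16 scans, which takes about eight minutes. If the ratio falls, you have your cause. For routine work, measure T1 by inversion recovery and wait at least five times the longest value.

If a bias remains, check excitation. The peaks are about 15 ppm apart, so put the transmitter midway between them and calibrate the pulse, or use 30 degrees for more even coverage. Then address the roll, usually probe background or ringing, with backward linear prediction of the first few points, careful phasing and local baseline correction.

Check the arithmetic as well. TFA has three fluorines, and the supplier's figure may refer to total fluorine, the main peak or polymer mass. TFA is also volatile and hygroscopic, so a weak shared standard would make all three preparations read high. Make a fresh one, ideally from dry sodium trifluoroacetate.

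If you're still over 10% high, run a previous lot alongside if available, then send the supplier your spectra and settings and ask for their method.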